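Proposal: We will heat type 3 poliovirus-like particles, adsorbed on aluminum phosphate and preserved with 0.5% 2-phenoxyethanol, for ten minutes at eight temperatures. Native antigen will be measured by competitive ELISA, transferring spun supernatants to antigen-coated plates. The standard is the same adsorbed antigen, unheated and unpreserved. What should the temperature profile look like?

Review: The samples carry something into the detection step that the standard lacks. Such passengers can weaken a signal, as substances extracted from cat faeces do when they inhibit PCR and hide parasites. Thimerosal does so in this assay, lowering the maximum signal and changing the slope, probably by harming the coating antigen or antibody. Formulations containing it need their own unheated references, or they may look too potent.

However, the additive must actually disturb the plate reaction, and with these particles 2-phenoxyethanol causes no comparable distortion at up to 1%. Expect readings near 100% after mild heating, falling as native antigen is lost. Fit the samples with the common standard's plateaus and slope, as proposed.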